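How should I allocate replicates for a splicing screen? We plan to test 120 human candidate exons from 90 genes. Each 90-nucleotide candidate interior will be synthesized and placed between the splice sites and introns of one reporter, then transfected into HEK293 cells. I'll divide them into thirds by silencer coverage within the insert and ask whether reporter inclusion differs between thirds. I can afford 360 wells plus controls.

Grouping sequences by their contents alone can mislead when each lies in different surroundings, because the score partly describes the region. In the genome, that makes pseudo-exons in silencer-poor stretches look real, and the normalized difference between exon and flank coverage sorts candidates better.

That problem depends on the flanks varying, and yours don't. The native introns are left behind, and every insert gets the reporter's. Adjusting all 120 scores for one shared flank value would add no information about inclusion in this construct.

Keep your grouping by insert coverage. Run each construct once in each of three independent transfections, mixing the thirds across plates. Average the three measurements per construct, and compare the groups with 40 constructs in each.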